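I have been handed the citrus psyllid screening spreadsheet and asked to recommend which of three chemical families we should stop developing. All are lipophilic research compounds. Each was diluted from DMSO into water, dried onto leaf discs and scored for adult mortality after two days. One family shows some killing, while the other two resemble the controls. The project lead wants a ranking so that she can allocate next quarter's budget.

My ranking will only mean something if the compounds reached the insects. These mixtures contained no surfactant, and without one an active residue can look inert even at a generous dose. I might be cutting our best family because it was poorly delivered.

Before ranking anything, I need representatives of all three retested with 0.01% Tween-80 in the water. That means 100 µL of a 1% aqueous stock per 10 mL of final mixture, with DMSO held at 0.1%, including controls. I will run matched doses without Tween-80, with their own controls.

Once deposits dry, I will confine adults on them and record intoxication and death separately at 24, 48 and 72 hours. Vehicle deaths must stay below 10%. Corrected mortality is (T − C)/(1 − C), for treated and control proportions dead.

I cannot assume a rescue, since the supporting evidence is narrow. If a silent family becomes active, I will rescreen and rank on the new values. If it stays silent, other adjuvants or higher doses come next.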